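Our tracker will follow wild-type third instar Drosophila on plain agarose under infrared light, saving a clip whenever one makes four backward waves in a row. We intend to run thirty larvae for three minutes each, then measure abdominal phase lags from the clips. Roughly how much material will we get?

Your trigger asks for a long stretch of a behaviour that nothing in the arena encourages. If a recording threshold exceeds the usual length of an episode, even a perfect detector throws nearly everything away.

Left alone, these larvae reverse very little, and a third successive wave is already unusual. Expect few clips, possibly none, and don't blame the software. Lowering the threshold would mainly admit scraps too short for good phase estimates.

Instead, fit each larva with a thoracic tie made from one filament of dental floss, and keep it on. Nobody knows exactly why, but this brings on backward bouts of 3–10 waves. Try it on a few first, indenting the body without cutting, and tightening slightly if no bouts appear. Then set your trigger to three waves, start after 30 seconds of acclimatization, and retain the straight clips.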